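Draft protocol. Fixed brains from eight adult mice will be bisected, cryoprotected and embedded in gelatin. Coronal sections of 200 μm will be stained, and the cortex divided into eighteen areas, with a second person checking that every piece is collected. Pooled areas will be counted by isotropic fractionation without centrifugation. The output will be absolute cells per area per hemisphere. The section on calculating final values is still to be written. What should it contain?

Comments. The draft relies on inspection to guarantee recovery through a long series of small manipulations. Eyes catch a dropped piece, but they miss a slight residue left at every move, and enough residues can make a substantial share of a sample.

The manipulations here are the cuts and transfers of cortical fragments, so the checker could approve every dish and the reported numbers would still be too low.

Expect this workflow to give sums about 25-30% below intact cortex, despite the absence of washes. Nuclei cut by the blade explain only a few percent, and the rest is probably accumulated handling loss. The correction should be near 1.4, but measure it as follows.

1. Reserve one hemisphere per mouse unsectioned, and count its cortex whole.
2. Section the other, keeping the same outer boundaries and white matter treatment.
3. Homogenize each area in 500 μl containing DAPI, and sample from the homogenizer.
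4. Calculate F = intact total / sum of areas for each mouse, and multiply its areas by F before averaging.
5. Check that F is similar across mice, and compare intact totals with independent counts of identically defined cortex. Corrected sums match by construction, so their agreement proves nothing.
6. Report raw counts, factors and corrected counts.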